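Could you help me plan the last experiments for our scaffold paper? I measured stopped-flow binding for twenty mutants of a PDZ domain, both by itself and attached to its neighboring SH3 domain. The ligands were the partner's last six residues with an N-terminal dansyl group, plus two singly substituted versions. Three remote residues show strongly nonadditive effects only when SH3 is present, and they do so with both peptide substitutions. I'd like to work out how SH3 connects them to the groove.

First test whether those couplings survive a longer ligand. They can vanish while affinity barely changes, and your two substitutions share the same short, labeled peptide, so their agreement cannot settle this.

1. Extend the peptides to about fifteen native residues.
2. Remeasure the three residues and some near-zero controls in both constructs.
3. At each length, subtract isolated from two-domain couplings, propagating errors. Distrust differences below roughly 0.2–0.3 kcal/mol.

Pursue mechanisms for differences that persist. Report the others as specific to the short complex, without calling them artifacts. Extension also moves the dansyl group, so either change could be responsible.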